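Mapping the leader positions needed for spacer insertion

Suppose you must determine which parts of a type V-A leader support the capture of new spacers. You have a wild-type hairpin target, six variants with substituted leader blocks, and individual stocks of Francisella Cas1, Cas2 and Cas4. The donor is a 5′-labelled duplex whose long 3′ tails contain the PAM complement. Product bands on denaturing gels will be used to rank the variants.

A ranking is meaningful only if the wild-type reaction works, and that depends chiefly on giving Cas4 time with the donor before Cas1 is present. Some type I systems need these proteins together, which makes a single master mix tempting. With these separate type V-A proteins, Cas1 instead suppresses the Cas4 nuclease. The tails stay long, and every target appears inactive regardless of its leader.

1. Make a buffer of 20 mM HEPES at pH 7.5, 25 mM KCl, 10 mM MgCl₂, 1 mM DTT, 10% DMSO and 0.01% Tween 20. Cas4 needs the reductant.
2. Titrate Cas4 in the micromolar range and follow a time course. Choose conditions that leave a persistent shortened donor, because excessive digestion destroys it. Full-site integration prefers an overall length of 27–29 nucleotides with overhangs of 4–6, and fails with overhangs below 3.
3. Treat one batch of 10 nM donor with Cas4 alone. A starting point is 5 µM for 30 minutes at 18 °C.
4. Divide the batch, and give each portion 1 µM Cas1, 5–10 µM Cas2 and one hairpin target at 150 nM. Excess Cas2 favours full-site products.
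5. After 30 minutes at 30 °C, stop with EDTA and proteinase K. Resolve half-site and full-site products by denaturing PAGE, and compare each variant with wild type.

Support for this order comes from qualitative gels in one system, so include simultaneous and no-Cas4 reactions on the wild-type target. Verify the integrase with a pre-trimmed donor without Cas4. Assay Cas4 cleavage with and without Cas1 to separate inhibition from a dead stock, and use a catalytic mutant to exclude contaminating nucleases. Any claim about orientation or PAM removal requires junction sequencing.

If staging is impractical, co-express and co-purify all three proteins. Do not assume that manganese, 37 °C or a plasmid target will rescue the single mix.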